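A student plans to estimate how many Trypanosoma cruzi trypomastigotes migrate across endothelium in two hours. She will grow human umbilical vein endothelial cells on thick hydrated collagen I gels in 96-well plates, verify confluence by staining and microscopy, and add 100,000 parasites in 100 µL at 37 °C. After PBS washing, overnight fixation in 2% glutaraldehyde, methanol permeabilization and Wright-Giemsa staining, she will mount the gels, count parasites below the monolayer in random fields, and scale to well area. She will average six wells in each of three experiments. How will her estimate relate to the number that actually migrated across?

The first thing I'd consider is whether parasites could get beneath the cells without migrating. To inflate the count appreciably, passive entry would need enough bare area to rival crossing over the whole intact surface. She is verifying confluence, and the cells sit on a supported gel in a solid-bottomed well, so there is no appreciable downward flow to carry parasites through. A trypomastigote settling at an occasional gap would meet a collagen mesh and would generally need its own motility to go deeper. Washing removes free parasites, and glutaraldehyde fixes the rest in place before methanol disrupts the membranes. Passive entry should therefore contribute little.

The other question is whether she can assign depth correctly. Endothelial cells are thin, so an attached or newly internalised parasite could be confused with one just underneath, while deep ones could be overlooked. The thick gel helps, because parasites that have entered it come into focus below the endothelial nuclei. If she focuses through its depth and counts only those clearly beneath the cells, ambiguous cases should be a modest fraction. Two hours is also far too short for intracellular replication and release to add parasites, and gel shrinkage would bias the area scaling only if it appreciably changed the width of the mounted gel.

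Her estimate should be a reasonable measure of the number that actually crossed, within field-sampling error and without a large systematic bias. Strictly, it gives the net number beneath the monolayer at two hours, so it may run slightly low if a few return or remain too close to the cells to score.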